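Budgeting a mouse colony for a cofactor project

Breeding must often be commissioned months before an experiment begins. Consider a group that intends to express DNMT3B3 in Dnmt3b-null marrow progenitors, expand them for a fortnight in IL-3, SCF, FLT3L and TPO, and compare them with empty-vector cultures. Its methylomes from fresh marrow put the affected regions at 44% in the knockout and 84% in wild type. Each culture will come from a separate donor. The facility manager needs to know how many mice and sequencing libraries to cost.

The budget depends chiefly on where the empty-vector cultures finish. Dnmt3b-null cells still make DNMT3A and regain part of their missing methylation during expansion, probably because cytokine culture keeps that enzyme plentiful. Costing for a 40-point difference would buy too few mice.

1. Predict the control from the genotype. It should rise here, whereas a Dnmt3a-null control would hardly change.

2. Lock the regions defined in fresh marrow, and use them for every arm. Their means are M = 44 and W = 84.

3. Estimate the share of the gap closed by culture, f = (vector − M)/(W − M), from a pilot lasting the whole fortnight. Failing that, guess 0.25 to 0.5 and budget for 0.5.

4. Calculate the expected control, C = M + f(W − M). At f = 0.5 it is 64%, so the largest likely effect is 20 points.

5. Choose a target difference d within that limit. For 80% power at two-sided 5% significance, allow roughly 16s²/d² donors per arm, where s is the standard deviation. Assuming s = 10 and d = 10 gives 16 per arm, or 32 mice and libraries. For a fixed wild-type endpoint and constant variance, the rise multiplies numbers by about 1/(1 − f)², which is fourfold here.

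6. Add the cost of a wild-type DNMT3A positive control and of Dnmt3a-null cultures with and without DNMT3B3. The cofactor should fail there because it needs DNMT3A. If those null controls gain methylation, inspect coverage over the deleted exons for cells that escaped deletion.

7. Plan to report (treated − C)/(W − C), replacing the forecast with the measured, time-matched control.

Evidence for the rise comes from few replicates in one culture system, and its mechanism is inferred. Pay for the pilot first, and repeat it if the medium or duration changes.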